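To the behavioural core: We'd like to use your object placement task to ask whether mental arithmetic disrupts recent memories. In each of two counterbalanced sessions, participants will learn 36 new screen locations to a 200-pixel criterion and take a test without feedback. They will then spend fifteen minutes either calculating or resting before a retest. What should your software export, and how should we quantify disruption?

Your design asks whether something changes, while allowing it to start some way from its nominal value. Distance from the nominal value is then a poor record of movement, since a shift can raise it, lower it or leave it alone.

After training this forgiving, participants retain their own displaced version of each location. An object sitting 120 pixels off that moves 50 sideways ends up 130 off. If rest protects the remembered position and arithmetic loosens it, you would see only 10 pixels of that damage and might call arithmetic harmless. Correcting for baseline error leaves the same blind spot.

We suggest exporting the studied, baseline and retest coordinates for every object. Prespecify the distance from baseline placement to retest placement as your disruption score, with distance from the studied location as a secondary accuracy score. Its advantage for distraction studies is unproven, so first exclude likely baseline guesses and pool the sessions. Most participants' retest placements should average nearer to their own baselines than to the targets. If they don't, rely on accuracy. Otherwise, compare movement between sessions within participants, and report both scores.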